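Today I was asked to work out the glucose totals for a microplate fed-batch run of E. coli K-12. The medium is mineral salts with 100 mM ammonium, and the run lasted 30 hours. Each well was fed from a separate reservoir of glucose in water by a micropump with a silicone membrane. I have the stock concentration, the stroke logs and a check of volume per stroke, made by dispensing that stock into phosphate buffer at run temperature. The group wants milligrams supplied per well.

First I should establish what actually moves the glucose, since that decides whether a buffer check is good enough. Here a pump meters a ready-made solution, so I can use the calibration I have.

The case that would worry me is a standard release plate, with glucose crystals embedded in silicone. There, ammonium above about 20 mM roughly halves measurable delivery, possibly because ammonia reacts with concentrated glucose inside the matrix, and an ammonium-free calibration comes out about twice too high. My run has ammonium and silicone too, but this silicone is only a moving part with no crystals in it. I have no reason to halve anything or borrow a release plate's initial burst.

For each well, I'll calculate glucose fed = number of strokes × volume per stroke × stock concentration. With volume in millilitres and concentration in milligrams per millilitre, that gives milligrams. I'll add any glucose in the starting medium, look through the logs for interruptions as I normally would, and send the totals.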